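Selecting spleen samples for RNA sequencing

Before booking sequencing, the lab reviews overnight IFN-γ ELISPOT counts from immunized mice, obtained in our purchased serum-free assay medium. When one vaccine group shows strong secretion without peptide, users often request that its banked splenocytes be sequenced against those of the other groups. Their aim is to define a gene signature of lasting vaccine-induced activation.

1. Hold the booking, because the medium itself can stimulate a single vaccine group and make resting samples look activated.
2. Retest each animal from every group in both purchased medium and protein-free RPMI with glutamine, nonessential amino acids, pyruvate and antibiotics. Stay within 24 hours, since longer survival is uncertain.
3. Include no-peptide, irrelevant-peptide and matching-peptide wells to distinguish lost background from lost function.
4. If RPMI alone removes background while preserving recall, drop the "activated" label and select samples using RPMI counts. Require this result first, because the artifact is not well characterized.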